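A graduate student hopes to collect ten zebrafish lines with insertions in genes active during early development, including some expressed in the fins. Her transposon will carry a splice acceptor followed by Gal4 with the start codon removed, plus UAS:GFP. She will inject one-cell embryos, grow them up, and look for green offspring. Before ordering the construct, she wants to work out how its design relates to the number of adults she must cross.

A green offspring arises from a chain of events. The transposon enters the germ line, lands in an expressed gene in the right orientation and frame, and yields a fusion protein that activates enough GFP to be seen. Thus the expected number of lines is L = N × r × d, where N is founders screened, r is transmitted in-frame insertions per founder, and d is the fraction detectable.

The activator acts on d. Lacking a start codon, Gal4 is made only at the host gene's level and always carries a fusion partner. A strong activator can tolerate these handicaps, but attenuated Gal4-FF probably falls below detection at most loci. When d approaches zero, no affordable N rescues the screen.

The same modest expression may explain why Gal4-VP16, though toxic in excess, has caused no evident harm as a trap fusion. It should therefore be her default. The mechanism is inferred from one backbone, and does not cover Gal4-FF with its own start codon.

Injected embryos offer an early indication of d, which leads to this procedure.

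1. Deliver about 25 pg of plasmid, with and without 25 pg of transposase mRNA, running any weaker activator beside Gal4-VP16.
2. Compare three-day images at the same settings. Expect darkness without transposase. With it, nearly all embryos should have fluorescent cells, and 20–30% should be bright or broadly labeled. Dimness calls for redesign.
3. Grow the brightest 20–30%. For Gal4-VP16, take r × d as roughly 0.15, so ten lines need about 70 founders. Adjust as crosses come in.
4. Mate founders to a red UAS tester, discarding green-only patterns as enhancer traps.
5. Locate insertions by inverse PCR or 5′ RACE, verify an in-frame fusion linked to fluorescence, and quantify residual normal transcript in homozygotes.
6. Check fading lines against the tester for reporter silencing.

For proteins with signal peptides, expect d to remain near zero regardless.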